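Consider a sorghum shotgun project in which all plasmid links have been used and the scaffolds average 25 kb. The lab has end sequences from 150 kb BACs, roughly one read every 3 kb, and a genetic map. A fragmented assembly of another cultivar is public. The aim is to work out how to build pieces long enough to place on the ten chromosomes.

A clone is read only at its tips, so its reach in scaffolds is insert length divided by scaffold length: 150/25 = 6. Thus scaffold 1 links to 7, and 2 to 8, producing interleaved chains with inflated total length. More clones mostly repeat that jump. Ordering neighbors therefore needs shorter links first.

An independent assembly breaks elsewhere and supplies them. Align to the other cultivar, check collinearity against the map, and join consecutive, uniquely anchored scaffolds wherever two pieces of evidence agree. Transfer order and orientation, never bases. Apply the BACs afterward.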